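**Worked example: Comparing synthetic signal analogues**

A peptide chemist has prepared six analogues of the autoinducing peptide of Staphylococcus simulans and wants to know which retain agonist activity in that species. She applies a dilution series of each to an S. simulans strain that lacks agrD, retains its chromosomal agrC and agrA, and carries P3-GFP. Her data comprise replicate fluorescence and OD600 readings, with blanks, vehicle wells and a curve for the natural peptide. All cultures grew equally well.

Fit ordinary dose–response curves and accept reproducible, dose-dependent increases as agonism. First divide blank-corrected fluorescence by blank-corrected OD600 to obtain F. Express each response as (F_sample − F_vehicle)/(F_cognate − F_vehicle), taking the saturating natural peptide as the cognate reference. Report the EC50 for potency and the plateau for efficacy, each with its uncertainty.

More caution is needed when AgrC and AgrA are transplanted into Bacillus subtilis. In that setting, certain peptides that block signalling in the source species switch the reporter on when given alone. Background activity from AgrA can also reduce the full response to roughly double the baseline. Predictions from such cells require competition assays and confirmation in the source species.

This chemist, however, measured the S. simulans receptor in S. simulans. Her conclusion involves no transfer between hosts, and her assay is already the kind used for confirmation. She can call analogues that reach the natural peptide's plateau full agonists, call those that level off lower partial agonists, and rank them from the data in hand.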